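## Repeated stops in one host

In at least one acute hepatitis C infection, several individually sequenced plasma genomes carry an identical stop codon at the same position across time points, whereas other stops occur singly. The usual way to estimate a mutation rate from stops treats each as lethal, and therefore as a new mutation. If the copies share an origin, this counts one event several times and inflates the rate.

With tens of genomes per sample and ordinary polymerase error rates, chance matches are negligible, provided sites mutate at similar rates. A single mutation is therefore the likely explanation, although a hotspot or artifact at that site remains possible.

Stop-bearing lineages can persist in dengue virus. In hepatitis C, intact genomes might keep them replicating by supplying missing proteins, but this is unproven. One long-lived replication complex could instead release dead-end copies. Either way, there is only one mutation to count.

## Editing hotspots are different

At host-editing hotspots, such as APOBEC3 sites in HIV-1 cellular DNA, identical stops recur independently even among tens of genomes. Counting those repeats once can discard over half of the stops. Screen for editing first, looking for signatures such as G-to-A changes at TGG codons. Give those sites their own rate, and merge their repeats only with evidence of common descent, such as shared rare mutations outside editing contexts.

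## Counting the remaining stops

By default, count an identical stop at one position in one host once across all time points. This is a workable rule, though it is not known to give a more accurate rate. It does not correct for reverse transcription errors or inherited stops sampled only once, so in data without editing hotspots the rate is probably still an overestimate.

To check a repeat, use your existing alignments to list each stop's position, host, time point and neighbouring bases. Estimate the copies expected by chance as genomes sequenced times that substitution's typical rate. If the repeat far exceeds this, lies outside editing contexts and is confined to one of several hosts, keep it as one event, especially if it persists over time. Otherwise, analyse that site separately as a possible hotspot, artifact or chance match, and merge its copies only with evidence of common descent.

The rule is unproven for deep sequencing, cloned or bulk PCR products, and chronic infection, so run the check before merging anything in those data. For tens of individually sequenced genomes per sample from acute infection, separate the editing sites, count each remaining repeat once per host, and report the unmerged rate alongside.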